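Human plasma in a malaria culture makes fosmidomycin look weaker. The drug stops the parasites making essential lipids, but they scavenge a replacement, probably geranylgeraniol, from the plasma and keep growing. Any inhibitor can be underrated when the measured outcome has a second source.

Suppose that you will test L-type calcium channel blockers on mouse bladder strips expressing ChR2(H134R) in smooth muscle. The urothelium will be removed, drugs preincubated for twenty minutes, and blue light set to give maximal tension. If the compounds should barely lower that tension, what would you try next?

Tension, like parasite growth, doesn't reveal its source. The scavenged supply here may be calcium passing through ChR2, which probably explains why brightly lit aorta contracts almost fully under L-type block. Bright light also alkalinizes aortic cells. In bladder these are suspicions, but check before discarding compounds.

1. Confirm that 1 µM nifedipine nearly abolishes KCl contraction.
2. Record light-response curves with and without it, from 0.01 to 7 mW/mm² at the tissue.
3. Find the highest intensity at which it removes 95% of contraction.
4. Retest on fresh strips below that intensity, verifying stable intracellular pH if you exceed 0.1 mW/mm².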